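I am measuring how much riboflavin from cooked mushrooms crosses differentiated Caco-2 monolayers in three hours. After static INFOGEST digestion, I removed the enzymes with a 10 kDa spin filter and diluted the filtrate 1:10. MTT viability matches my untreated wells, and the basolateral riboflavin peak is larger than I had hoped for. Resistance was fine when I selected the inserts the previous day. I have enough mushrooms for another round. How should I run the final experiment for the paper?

A large basolateral signal with normal MTT can arise when living cells lose their tight seal. A 10 kDa filter retains intact digestive enzymes, yet its filtrate can sharply lower transepithelial electrical resistance (TEER) at 1:10. Riboflavin could then leak between cells, which yesterday's readings would not reveal. Switch to 3 kDa, which generally preserves the barrier at that dilution.

1. Digest mushrooms and a water blank in parallel, treating them identically throughout.
2. Centrifuge the finished intestinal digests at 4,500 × g for 10 minutes at 4°C.
3. Spin the supernatants through 3 kDa membranes at 4,000 × g for 60 minutes at 4°C. Assay riboflavin before and after, since any bound to protein may stay behind.
4. Filter at 0.22 µm and store at −80°C, protected from light.
5. Dilute 1:10 in serum-free, phenol red-free DMEM. Standard DMEM contains riboflavin, so check whether it masks your signal. If you move to a simpler buffer, revalidate the barrier, especially if calcium is low.
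6. Pilot the full three hours on washed monolayers, and separately test any earlier endpoint. Read TEER immediately before and after exposure. Include medium-only inserts, because washing itself disturbs resistance.
7. Calculate normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before). Proceed only if both this and viability reach 80% of control.

A failing water blank points to leftover digestive fluid components, while failure with mushrooms alone points to something they release. Dilute further in either case. Tolerance of 1:5 depends on the food, so use that strength only after it passes its own pilot.

The evidence is limited and other laboratories report mixed results. Put your old filtrate beside the new one in the pilot to see whether the cutoff matters for your cells.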